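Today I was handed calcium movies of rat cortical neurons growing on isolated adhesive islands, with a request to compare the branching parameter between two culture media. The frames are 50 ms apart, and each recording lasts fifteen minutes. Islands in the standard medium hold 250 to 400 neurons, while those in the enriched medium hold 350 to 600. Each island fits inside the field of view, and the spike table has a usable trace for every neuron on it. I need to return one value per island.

Do the unequal counts matter? Multistep regression can read low when slow frames are combined with observing only a fixed subset of a network, and then I would compare at a common count. Here, though, each island is a whole network and every neuron is recorded. There is no subset, and slow frames alone should not create that bias. I will keep all the cells, sum their spikes into A(t), regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k. After the usual stationarity checks, I can compare the media directly.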